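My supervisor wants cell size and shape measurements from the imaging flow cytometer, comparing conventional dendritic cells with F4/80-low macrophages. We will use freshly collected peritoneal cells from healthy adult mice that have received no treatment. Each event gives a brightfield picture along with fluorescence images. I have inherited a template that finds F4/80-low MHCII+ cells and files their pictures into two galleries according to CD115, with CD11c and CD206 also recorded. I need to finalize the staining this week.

A picture is only as useful as the label on it. The template would put every CD115+ CD11c+ cell in the macrophage gallery, although in the resting cavity that group also contains apparent dendritic cells. I would be averaging the shapes of two lineages. Nor can I reassign cells by appearance, since appearance is what I am testing.

CD206 gives an incomplete separation and CD64 would not help, so I will give the CD206 channel to RELMα, which marks the CCR2-dependent, monocyte-derived members of this group. After cold surface staining, I will fix and permeabilize, add the antibody, and draw its boundary from a matched fluorescence-minus-one tube.

Double positives with RELMα then join the CD115+ CD11c− macrophage gallery. Those without it join the CD115− CD11c+ dendritic cell gallery, except that I will treat Ly6C+ ones as probable maturing monocytes.

If the signal is indistinct, I will repeat the comparison with all double positives on each side in turn. Support for this split is limited and applies to populations, so no single image proves a cell's lineage.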